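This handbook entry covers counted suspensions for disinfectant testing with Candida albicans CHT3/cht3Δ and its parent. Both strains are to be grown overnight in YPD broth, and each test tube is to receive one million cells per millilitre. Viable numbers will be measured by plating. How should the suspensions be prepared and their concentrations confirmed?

Use the standard broth method. Undercounting arises when both CHT3 copies are missing: that mutant clusters in YPD broth, and each cluster gives one colony. It calls for scoring cells per particle and trying Winge agar at 30°C. The strain here retains one copy and separates normally.

1. Start each culture from a single colony of the labelled stock, so that the genotype is traceable.
2. Grow both overnight in shaken YPD at 30°C, so that they reach a similar growth phase.
3. Wash twice and resuspend in PBS, because leftover medium can weaken disinfectants.
4. Vortex and count in a haemocytometer, using one rule for buds throughout, so that the strains are comparable.
5. Calculate the stock volume as target concentration times final volume, divided by stock concentration. Mix before pipetting, because yeast settles.
6. Plate serial dilutions in duplicate to confirm viable numbers. Divide mean colonies by the millilitres plated and multiply by the dilution factor.

Record these counts as they stand and proceed with the test.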